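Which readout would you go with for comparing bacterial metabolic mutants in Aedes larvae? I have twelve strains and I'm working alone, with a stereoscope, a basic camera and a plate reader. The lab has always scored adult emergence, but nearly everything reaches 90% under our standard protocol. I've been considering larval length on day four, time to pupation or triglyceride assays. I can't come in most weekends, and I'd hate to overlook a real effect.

I'd go with larval length on day four, but check your inoculum first. A heavy dose, around 10⁸ CFU/mL, can hide metabolic defects, probably because the cells bring nutrients from the broth, and a finer readout won't remove that. At about 10³ CFU/mL they must grow on the larval diet, and even emergence may separate your strains, though this may not hold for every pathway.

Length gives a continuous measurement, picks up slow growth that larvae make up for by emergence, and fits your week: hatch and inoculate on Monday as day zero, then photograph on Friday. Time to pupation is sensitive but needs at least daily checks, which would run through the weekend. Triglycerides take more work and vary strongly with size and stage, so I'd save them for follow-up.

Run a pilot with the parent, germ-free controls and your likeliest defective mutant, using washed cells at 10³ CFU/mL and your usual dose, confirmed by plating. If the parent struggles, raise the low dose until it does well. Try half your usual food as a separate condition too. Image on days three and four, and if parent larvae are already leveling off in the fourth instar by day four, use day three.

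For the screen, use about 24 individually housed larvae per strain at the low dose, hatched within a few hours of each other. Six mutants plus parent and germ-free controls make a manageable batch, so testing all twelve three times takes about six weeks. Reshuffle the groupings, compare each mutant with its own batch's parent at the same dose, and treat batches as replicates, correcting for the twelve comparisons.

Chill larvae briefly or put them in a shallow drop, photograph at fixed magnification with a scale, and trace from the head to the end of the abdomen in Fiji, excluding the siphon. Code the filenames so you measure blind, and record deaths and instar, because measuring only survivors can flatter a bad strain. Plate some rearing water as well, and fourth instars for any hits, to distinguish poor bacterial growth or colonization from poor nutritional support.

Length can miss effects that arise late, so keep a parallel set at both doses in escape-proof containers. Count pupae, adults and stalled larvae on weekdays through day 14, then measure wing length by sex, which can wait until you have time. For your best two or three hits, trade a weekend with a labmate to get full pupation curves.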